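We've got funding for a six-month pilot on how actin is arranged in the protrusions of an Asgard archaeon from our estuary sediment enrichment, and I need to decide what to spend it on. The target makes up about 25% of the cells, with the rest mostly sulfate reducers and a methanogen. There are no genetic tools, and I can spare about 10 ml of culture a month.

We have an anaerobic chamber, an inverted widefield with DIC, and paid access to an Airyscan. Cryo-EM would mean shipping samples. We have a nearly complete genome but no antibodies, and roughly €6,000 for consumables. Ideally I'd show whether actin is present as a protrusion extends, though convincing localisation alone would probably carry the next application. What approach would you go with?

I'd make fixed-cell immunofluorescence on the Airyscan the main project, with a live FastAct trial alongside. Antibody staining localises actin in Lokiarchaeum protrusions, so it's your best chance of a convincing figure, while FastAct could show actin during extension if it labels your organism.

Order antibodies immediately, since they take two to three months. Choose two exposed peptides from your lokiactin, checking against its paralogues and the other community members. Allow roughly €2,500 for affinity-purified antibodies, €1,200 for secondaries, FISH probes and chambers, €800 for live probes and €1,500 for imaging and contingencies.

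While waiting, work out fixation by DIC, because protrusions break easily. Let 50 to 100 µl settle on poly-L-lysine glass in the anaerobic chamber, avoid centrifugation, and start with 2 to 4% formaldehyde in medium-matched salts. Compare gentle permeabilisation conditions, and identify your target by 16S FISH. Each month, use about 5 ml for fixed work and 3 ml for live trials, keeping 2 ml for repeats.

Include pre-immune and secondary-only controls, with the bacteria and methanogen as internal negatives. Two antibodies giving the same pattern in FISH-identified cells across three cultures would be persuasive. Expect to see where actin lies along a protrusion, without resolving individual filaments.

For the live trial, buy the original SPY650-FastAct, whose far-red signal avoids the methanogen's autofluorescence. It labels moving Lokiarchaeum protrusions, whereas FastAct_X and SiR-actin barely stain them, possibly because they bind the divergent actin poorly. Other lineages may differ. Start at 1:1,000 in culture for at least three hours, then film every 10 to 30 seconds in anaerobically sealed, uncoated glass chambers, since poly-L-lysine slows movement. FastAct also slows protrusion growth, so use it to locate actin and take extension rates from an unstained DMSO control. Stop after two months if nothing labels. You can instead film by DIC on gridded glass, fix immediately and stain the same cells, which shows whether recently extending protrusions contain actin.

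If the antibodies look poor by month four, put the remaining money towards cryo-electron tomography with a collaborator. It's also the better route to filament arrangement, so make that contact now.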